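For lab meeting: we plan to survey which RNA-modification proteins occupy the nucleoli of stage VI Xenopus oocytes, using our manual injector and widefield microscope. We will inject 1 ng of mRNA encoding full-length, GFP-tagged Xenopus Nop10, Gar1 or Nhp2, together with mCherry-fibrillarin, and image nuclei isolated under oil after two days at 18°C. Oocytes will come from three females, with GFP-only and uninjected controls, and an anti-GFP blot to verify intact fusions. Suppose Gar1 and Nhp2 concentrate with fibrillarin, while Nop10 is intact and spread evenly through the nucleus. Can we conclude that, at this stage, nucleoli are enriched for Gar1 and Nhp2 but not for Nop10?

We are imaging newly made fusions and asking about endogenous proteins. To connect the two, we need each fusion to be intact, reach the nucleus and enter its normal complex. The blot supports the first step and the images support the second. Isolation under oil limits leakage, GFP alone controls for nonspecific partitioning, and three females make a batch effect unlikely. None of these tests assembly.

Let's draw the complex. Nop10, Gar1 and Nhp2 all belong to H/ACA ribonucleoproteins, together with dyskerin. Nop10 is only about 64 amino acids long and lies stretched along dyskerin, forming much of the surface on which Nhp2 docks. We are attaching GFP, roughly four times its mass, to a protein that is largely binding interface. A fusion that cannot fit would still be full length on the blot and would spread evenly through the nucleus, just as we suppose.

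Even a functional fusion could look this way. A stage VI oocyte has a large stock of stable, assembled particles, and Nop10 in their cores should exchange slowly. Two days of translation could leave most tagged Nop10 with nowhere to bind, and widefield haze would help hide a small nucleolar fraction. Meanwhile, Gar1 can enter nucleoli through its glycine- and arginine-rich tails, and Nhp2 may exchange more readily, so their success does not validate the Nop10 fusion.

The positive results actually point the other way. If Nhp2 is concentrating as part of H/ACA particles, endogenous Nop10 should be there holding it in place. Nucleoli without Nop10 enrichment would be hard to reconcile with their role in pseudouridylating rRNA.

So we cannot draw that conclusion, because the Nop10 result is very likely a false negative. We can report that tagged Gar1 and Nhp2 concentrate in nucleoli, while leaving Nop10 unresolved. Before making a claim about it, we should stain endogenous Nop10 in uninjected oocytes with an antibody validated in Xenopus.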